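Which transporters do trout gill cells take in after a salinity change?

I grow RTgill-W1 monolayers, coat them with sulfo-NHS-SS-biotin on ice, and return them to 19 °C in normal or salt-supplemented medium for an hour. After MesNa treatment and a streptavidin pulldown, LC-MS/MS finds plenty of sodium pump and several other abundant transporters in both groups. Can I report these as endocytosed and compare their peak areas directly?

Not yet. MesNa can leave a little biotin outside, and a small remnant of an abundant transporter can outweigh its internalized pool.

Start by sizing the problem. Prepare unlabeled cells, labeled unstripped cells, stripped cells held on ice throughout, and stripped cells that had their hour at 19 °C. Fix, permeabilize, stain with fluorescent streptavidin and run flow cytometry. Subtract the unlabeled reading from the other three, calling them T, C and W respectively. Then r = C/T, f is approximately (W − C)/T, and the false share is r(1 − f)/[f + r(1 − f)]. If r were 1% and f were 4%, about a fifth of your signal would be external. Check r against diluted unstripped lysate on a nonreducing blot before any blocking.

For the preparation, work at 0–4 °C with calcium and magnesium in your PBS.

1. Cool the cells for 10 minutes, then give three dark, 10–20 minute incubations in fresh 300 mM MesNa, 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
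2. Rinse, apply 5 mg/mL iodoacetamide in PBS for 10 minutes in the dark, and rinse again.
3. If the false share matters, cover the intact monolayer with 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes. The membrane shields the internal label.
4. Wash five times, since carryover would reduce recovery.
5. Extract in reductant-free RIPA for 20 minutes, spin for 10 minutes at 18,000 × g, and dilute 1:4 in PBS with protease inhibitors.
6. Bind to streptavidin beads, wash with detergent and high salt, and release with 150 mM MesNa in PBS with 0.1% Triton X-100.
7. Subtract matching ice-only peptide areas, distrust anything near that background, and compare treatments relative to their surface pools.

Experience varies between labs, and blocking may not transfer to trout. Adjust the dose until ice-only cells look unlabeled and warmed cells retain their internal staining.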